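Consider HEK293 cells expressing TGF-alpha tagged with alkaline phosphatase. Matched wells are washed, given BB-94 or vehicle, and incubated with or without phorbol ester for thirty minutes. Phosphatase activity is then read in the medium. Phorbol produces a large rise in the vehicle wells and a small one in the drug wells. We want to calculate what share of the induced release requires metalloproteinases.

Start from how the signal accumulates. Over a time t, vehicle wells release bt at rest and (b + m + r)t with phorbol. Here b is the average basal rate, m is the induced metalloproteinase rate, and r covers other induced routes. Subtraction gives the induced signal, V = (m + r)t.

If the drug blocks a fraction f of metalloproteinase cleavage, the same subtraction for treated wells gives D = [(1 − f)m + r]t. Therefore:

1 − D/V = f × m/(m + r).

The measured inhibition equals the share we want only when f is near one. For constitutive shedding collected over days, that assumption is unsafe, since ADAM17-dependent release can continue despite repeated high doses. A small value is then ambiguous, and stable knockdown, backed by comparing TIMP-3 with TIMP-1 and TIMP-2, must settle it.

These wells, however, were stimulated for thirty minutes. BB-94 works well against such acute shedding, and it visibly suppresses this substrate's release. Use 1 − D/V as usual, averaged across independent experiments. Any residual enzyme activity makes the estimate slightly conservative, and it describes metalloproteinases as a class.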